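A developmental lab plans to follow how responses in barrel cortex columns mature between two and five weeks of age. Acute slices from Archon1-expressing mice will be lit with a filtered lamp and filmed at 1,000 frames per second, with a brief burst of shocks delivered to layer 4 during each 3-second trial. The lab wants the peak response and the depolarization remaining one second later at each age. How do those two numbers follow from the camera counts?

Begin with what the camera sees when nothing is stimulated. In mouse cortical slices under this sort of illumination, Archon1 recordings can fall by 4 to 5% over 3 seconds, though that size is not universal. Burst responses vary widely around roughly 2%. The baseline therefore needs its own term, and a value borrowed from single cells under a laser may not fit.

After removing the camera offset, write a trial's counts as

F(t) = F₀[1 − L(t) + R(t)],

where F₀ is the starting brightness, L is the fraction lost and R is the response. Ordinary ΔF/F equals R − L. Because L grows through the trial, it lowers the late value more than the peak. If L differs with age, it can also pass for maturation.

To isolate L, set R to zero by switching off the stimulator. Film the same column for 3 seconds at the same lamp setting, obtaining U(t) = U₀[1 − L(t)]. Report U₀, the counts lost by the end, and that loss as a percentage of U₀.

Dividing each recording by its own starting value and subtracting cancels L:

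R(t) ≈ F(t)/F₀ − U(t)/U₀.

This assumes that L repeats between trials. Test the assumption with one more stimulus-free recording, W, put in the place of F:

E(t) = W(t)/W₀ − U(t)/U₀.

A perfect correction would make E zero, so its actual size estimates the error. It leaves out anything that needs a stimulus to appear, such as slow decay of the indicator signal or evoked changes in the tissue's optical properties.

Calculate R and E for every slice, reading both at the peak and one second later. Include a measure in the developmental curve when it and its change with age are much larger than E. If the late value is no larger than E, chart the peak where it passes and take the late depolarization to whole-cell recording.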